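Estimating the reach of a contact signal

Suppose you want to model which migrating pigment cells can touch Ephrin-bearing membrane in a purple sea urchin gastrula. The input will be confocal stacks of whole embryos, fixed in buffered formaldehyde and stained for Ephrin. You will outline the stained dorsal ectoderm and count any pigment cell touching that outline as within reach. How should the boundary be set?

The fixative will shape that boundary. After fixation in PEM, a cytoskeleton-stabilizing buffer, most dorsal Ephrin staining lies on cytonemes, basal threads reaching up to 15 µm into the blastocoel. On limited, qualitative evidence, ordinary formaldehyde and methanol miss these threads while staining the correct tissue, so a convincing outline would understate the reach. Finding Ephrin on threads does not prove that signaling requires them, but they belong in a map of possible contacts. Fix for 20 minutes in modified PEM fixative from an established sea urchin protocol, image the ectoderm in profile, and include the stained threads in your outline.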